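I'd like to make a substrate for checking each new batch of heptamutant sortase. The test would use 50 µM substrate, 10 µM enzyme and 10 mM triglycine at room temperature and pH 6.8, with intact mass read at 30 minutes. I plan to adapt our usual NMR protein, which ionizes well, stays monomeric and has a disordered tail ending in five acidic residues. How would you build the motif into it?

Reversal of the ligation is the obvious worry, but your 200-fold excess of triglycine should push it well toward product.

The subtler issue is that you will be judging an enzyme by a site grafted into someone else's sequence. Turnover reflects the residues around a site as well as the quality of the catalyst, and being unstructured doesn't make those residues harmless. A motif added straight onto your protein would adjoin five acids, which possibly obstruct its leucine on the way into the hydrophobic pocket. Conversion would read low, and you might discard perfectly good sortase.

An acidic run touching the motif can keep ligation from finishing in four hours, so separate the two. A single glycine allows over 90% conversion on that timescale, which suits proteins that must stay nearly native. Your test needs speed, so follow the tail with a ten-residue glycine-serine spacer, the motif and the customary glycine. In 50 mM NaCl, that should react fully within 30 minutes.

Confirm the timing with a trusted batch before setting a pass mark. Divide the product's peak area by the total for product, substrate and hydrolyzed protein, counting solvent adducts with their parent species.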